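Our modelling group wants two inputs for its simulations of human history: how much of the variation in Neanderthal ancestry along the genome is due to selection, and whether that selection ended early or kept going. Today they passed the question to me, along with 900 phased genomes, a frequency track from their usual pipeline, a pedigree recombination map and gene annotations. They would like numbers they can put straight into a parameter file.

The duration question worries me most. Prolonged selection on many loci reveals itself at fine scales, exactly where this track is least believable. I should expect different callers to agree only weakly over tens to hundreds of kilobases, and well only above several megabases. Having 900 genomes is no protection against a short tract that is always overlooked.

The errors probably have a direction, too. Tracts stay longer and are found more readily where recombination is low, which could cancel or reverse the positive correlation that purging produces. So my order of work is this:

1. I will get tracks from several callers, each as mean posteriors and as calls at several thresholds.
2. Since timing matters, I will interpolate ancestry and recombination onto an even genetic-distance grid, capping extreme rates.
3. I will run a maximal overlap Haar wavelet transform on each chromosome, because plain windows blend scales.
4. For each scale I need variances, meaning mean squared coefficients, and correlations between coefficients. I will weight the chromosomes containing that scale by length and jackknife over them.
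5. I will correlate track against track first. This decides which scales I may use, as there is no established universal cutoff.
6. Then I will find each track's correlation ρ with recombination. A scale contributes ρ√(pq) to the total, with p and q its shares of the two variances. Among-chromosome and leftover scaling terms supply the rest.

Where results survive every caller and threshold, and gene density does not explain them, I can give the modellers ρ² as a rough lower bound on selection's share of variance at that scale, since drift does not systematically follow recombination.

Duration may have to remain a free parameter. Early and late selection can both leave broad correlations. A negative fine-scale value would be a suspected artifact even if the callers concurred, because they can share biases, although I could not exclude a true reversal of selection.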